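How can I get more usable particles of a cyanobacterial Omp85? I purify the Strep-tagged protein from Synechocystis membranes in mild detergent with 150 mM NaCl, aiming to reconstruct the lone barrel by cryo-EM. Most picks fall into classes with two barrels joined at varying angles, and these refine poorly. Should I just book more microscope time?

More imaging would mostly buy more pairs, which may be forming in detergent. Try suppressing them during purification. Add 200 mM arginine before the detergent, check the pH, and maintain it through affinity elution. Leave it out of the sizing column.

This is unproven for your protein, so run final samples prepared both ways on blue-native PAGE and look for more monomer. To find alternatives, follow unfolding and aggregation while heating purified protein with different additives. Give any hit the same extraction and gel test, because a stabilized protein can still be paired.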